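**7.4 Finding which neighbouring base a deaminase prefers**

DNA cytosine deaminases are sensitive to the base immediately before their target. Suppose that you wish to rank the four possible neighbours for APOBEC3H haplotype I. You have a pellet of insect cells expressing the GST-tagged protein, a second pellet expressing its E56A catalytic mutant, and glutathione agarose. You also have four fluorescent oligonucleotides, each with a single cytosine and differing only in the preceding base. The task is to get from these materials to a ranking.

Affinity purification normally ends with elution, but here it should end with the last wash. Releasing this insect-cell fusion from glutathione agarose can abolish its detectable activity. All four substrates would then appear untouched, and a working enzyme could be mistaken for a dead one. The washed beads themselves should serve as the enzyme preparation.

Plan capture and assay as one session, because the bound protein also deteriorates in the refrigerator. The following volumes and temperatures may need adjusting.

Rinse the loaded agarose with cold PBS containing 250 mm NaCl and 1% Triton X-100, then with the same solution lacking detergent. Suspend it to 50% in 100 mM Tris pH 7.5, 100 mM NaCl, 10% glycerol, 1 µM ZnCl₂ and 5 mM DTT. Without delay, transfer 18 µL to each tube through a wide-bore tip. Remix before every transfer, or settling will give the four substrates unequal amounts of enzyme. Add 2 µL of the appropriate 1 µM oligonucleotide, giving 100 nM, and agitate for two hours at 37°C. Spin down the agarose, expose the supernatant to uracil DNA glycosylase followed by alkali, and separate the fragments on a denaturing gel.

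Rank the substrates by product/(product + remaining substrate), calculated from background-corrected bands. The ranking is usable only if product is absent with E56A beads and absent when glycosylase is omitted. Carry a uracil-containing oligonucleotide through a bead incubation to confirm recovery and cleavage. Where bands are faint, use more or newer beads, and try RNase A in parallel to relieve possible inhibition by RNA.

This approach gives approximate preferences and is poorly suited to kinetic constants. Why elution harms the fusion is unknown, and neither haste nor RNase is an established remedy. The evidence is also thin, being qualitative and confined to one construct. To see whether your preparation is affected, assay bound and released protein from one batch in equal amounts.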